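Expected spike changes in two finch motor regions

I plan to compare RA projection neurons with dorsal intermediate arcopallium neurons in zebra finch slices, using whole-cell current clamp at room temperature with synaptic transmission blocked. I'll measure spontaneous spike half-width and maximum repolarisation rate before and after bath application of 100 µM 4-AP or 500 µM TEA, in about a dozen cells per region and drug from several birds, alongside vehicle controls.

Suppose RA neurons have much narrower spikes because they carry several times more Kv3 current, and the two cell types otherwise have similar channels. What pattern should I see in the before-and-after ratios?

Both drugs should change RA spikes proportionally more. Expressed as after divided by before, half-width ratios should be well above 1 in RA and only modestly above 1 in the dorsal intermediate arcopallium. Maximum repolarisation rate ratios should be well below 1 in RA and closer to 1 in the other region. Vehicle ratios should stay near 1.

Kv3 channels open rapidly during the spike and drive its downstroke. Both doses block a substantial part of that current, so cells in which it supplies more of the repolarisation lose a larger share of their total. The block is partial, so RA spikes may still remain the narrower ones.

Neither drug is fully selective, since 4-AP also affects Kv1, while TEA affects BK and some Kv1 and Kv7 channels. To create or reverse the regional pattern, though, those currents would need to differ substantially between the cells, and you have supposed them similar. Their block may add some broadening in both regions, but the larger RA response should appear with both drugs.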